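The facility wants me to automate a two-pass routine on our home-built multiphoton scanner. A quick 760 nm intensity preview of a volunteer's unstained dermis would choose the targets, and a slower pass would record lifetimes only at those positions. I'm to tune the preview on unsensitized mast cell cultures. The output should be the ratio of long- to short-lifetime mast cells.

The preview decides which cells ever get a lifetime. In living forearm, short-lifetime presumed mast cells are around 2.5 times brighter, reversing the culture order, so it might skip long-lifetime ones. That order isn't established on our scanner, so I'll check in skin whether the fainter group borders on the preview threshold or background.

If it's well clear, I'll keep the routine. If not, I'll try a lower threshold or safety-checked longer exposure, neither a proven fix, screen extra targets by morphology and lifetime, and report any dependence of the ratio on settings.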